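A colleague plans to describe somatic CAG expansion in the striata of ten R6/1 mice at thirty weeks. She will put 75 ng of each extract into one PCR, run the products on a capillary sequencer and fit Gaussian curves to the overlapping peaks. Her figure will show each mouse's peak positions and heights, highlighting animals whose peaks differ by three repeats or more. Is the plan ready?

The plan cannot yet distinguish a difference between mice from a difference between tubes. Amplifying the same R6/1 striatal extract again preserves the periodic pattern but changes the local peaks somewhat in position and height. This happens even with her 10,000 or so genomes, perhaps because only a small fraction of them amplify.

She should first put one expanded extract through six to eight independent PCRs at 75 ng, with identical sizing and fitting. If the same peaks return, with scatter well below three repeats and below any height differences she will discuss, her plan needs only occasional spot checks.

Failing that, I would try at least three to five separately run and fitted PCRs per mouse, treating that number as an opening guess. She should use (s/d)² if it is higher, with s the observed standard deviation and d her target standard error. Each matched peak then needs its mean position and height, standard deviations and detection count, with erratic peaks flagged. Alternatively, she could show just the group's mean expansion.

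I recommend holding the other nine extracts until the first has been checked.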